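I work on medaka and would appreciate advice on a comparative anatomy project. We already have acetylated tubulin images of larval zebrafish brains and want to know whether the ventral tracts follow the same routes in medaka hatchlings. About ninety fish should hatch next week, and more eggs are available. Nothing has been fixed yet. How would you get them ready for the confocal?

I would test a zebrafish shortcut before putting them all in paraformaldehyde, which commits you to most of a day of dissection. Zebrafish larvae fixed in trichloroacetic acid (TCA) and briefly treated with collagenase shed their intact brains when swirled. The evidence is descriptive even in zebrafish, and I cannot promise that medaka will respond alike.

Anesthetize a few hatchlings and leave them overnight at 4°C in 2% TCA made up in PBS with 1% Triton X-100 (PBST). Wash them and divide them among three tubes. Rock at room temperature with 1 mg/mL collagenase in PBS for 10, 15 or 20 minutes, stopping sooner if they come apart. Rinse several times with PBST, then swirl gently in a dish.

Count the whole brains from each tube and stain for acetylated tubulin. Scale up only if tracts are continuous and the ventral structures remain attached. Otherwise, dissect by hand.

Prepare matching zebrafish the same way, and compare the species by fluorescence. TCA obscures bright-field detail and may spoil other antigens you add later.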